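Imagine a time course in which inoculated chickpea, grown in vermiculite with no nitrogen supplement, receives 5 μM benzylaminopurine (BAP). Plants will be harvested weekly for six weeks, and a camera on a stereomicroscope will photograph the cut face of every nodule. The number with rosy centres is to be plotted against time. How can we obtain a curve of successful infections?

Each photograph captures an organ started either by rhizobia or by BAP alone. The latter, a pseudonodule, has no pink centre when young but shows one by four weeks of age, a change seen consistently though never quantified. The pink curve can therefore climb through ageing alone, without any new infection.

We need an observation that depends on infection itself. In 100 μm sections cut from 3% agarose and stained with 0.05% toluidine blue at pH 4.4, infected nodules display large, deep purple cells. Pseudonodules display smaller cells whose interiors stay unstained.

Let a plant bear N structures. If k of n randomly chosen structures show infection, the infected fraction is estimated by k/n, giving:

estimated infected nodules = N × k/n.

This follows arithmetically, but its performance on mixed roots remains to be shown, and sparse infection could escape the stain. Uninoculated BAP plants, harvested alongside inoculated and uninoculated solvent controls, should give k = 0. If they don't, test their isolates for nodulation on sterile-grown chickpea and eliminate any contamination before repeating. With clean controls, plot N × k/n against time.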